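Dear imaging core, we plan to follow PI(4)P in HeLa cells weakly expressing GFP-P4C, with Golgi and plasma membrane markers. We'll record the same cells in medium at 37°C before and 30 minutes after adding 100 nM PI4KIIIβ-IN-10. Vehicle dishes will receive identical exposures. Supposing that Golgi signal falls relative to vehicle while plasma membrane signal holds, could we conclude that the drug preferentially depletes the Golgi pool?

Bleaching would be most people's objection, but your identically exposed vehicle dishes account for it. Reading two compartments from one preparation raises another question, because sample processing can determine which one a reagent reveals. PI(4)P antibodies show mainly Golgi after digitonin and plasma membrane after saponin, whereas recombinant SNAP-P4C shows both, plus endosomes, in 0.5% saponin on ice after warm aldehyde fixation. Nobody knows why, and applying the antibody rule to that probe needlessly separates the measurements.

All of this concerns staining permeabilized cells. Yours are alive and make their own reporter, so there is no detergent choice to get wrong.

You could therefore draw the ordinary conclusion, that the drug preferentially lowers accessible Golgi PI(4)P. Run it as planned, subtract background, and compare each compartment's change with its change in vehicle.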